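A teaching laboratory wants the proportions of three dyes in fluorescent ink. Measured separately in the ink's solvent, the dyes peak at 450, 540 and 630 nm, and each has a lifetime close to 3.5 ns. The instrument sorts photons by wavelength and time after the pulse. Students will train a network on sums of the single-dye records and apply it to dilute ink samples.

Dilute dyes emit independently, so M(λ,t) = Σ f_k S_k(λ) exp(−t/τ_k), with fractions f_k, spectra per unit concentration S_k and lifetimes τ_k. When spectra nearly match but lifetimes differ, networks can learn fragile spectral details, which motivates equalizing channel heights and removing dim channels.

Here the bands are well separated and τ is shared, giving M = exp(−t/τ) Σ f_k S_k(λ). Dividing each channel by its peak would leave only exp(−t/τ), erasing composition. Therefore use the ordinary X = M/max(M) for both sums and inks, and train as usual.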